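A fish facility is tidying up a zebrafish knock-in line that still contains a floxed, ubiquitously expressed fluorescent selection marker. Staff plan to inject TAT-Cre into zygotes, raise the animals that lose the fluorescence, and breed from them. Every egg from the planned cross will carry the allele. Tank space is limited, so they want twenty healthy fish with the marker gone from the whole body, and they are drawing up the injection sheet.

Work backwards from the fish. A cell that retains the marker passes it to its descendants, so body-wide removal requires enough enzyme early on. Injected mRNA is translated over and over, but protein gets no such top-up. That is the likely reason an RNA-sized dose of 100 pg achieves nothing detectable and even 0.5 ng mostly leaves patches.

The starting dose is therefore much higher, about 1 ng, or 2 ng if in doubt. Dividing ng by nL gives µg/µL, so dilute freshly on ice to 1 µg/µL and deliver 1 nL into the cell. Marked toxicity is expected near 10 ng, with an uncertain onset below that.

The number of eggs follows from dividing fish wanted by the fraction both healthy and fully excised. At roughly two thirds, twenty requires thirty, so inject forty, plus an allowance for rearing losses.

This dose comes from one lot acting on a colour reporter, and another locus may differ. Try 0.5, 1, 2 and 5 ng, score fluorescence at four days against uninjected and mock-injected siblings, and confirm excision in the offspring by PCR.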